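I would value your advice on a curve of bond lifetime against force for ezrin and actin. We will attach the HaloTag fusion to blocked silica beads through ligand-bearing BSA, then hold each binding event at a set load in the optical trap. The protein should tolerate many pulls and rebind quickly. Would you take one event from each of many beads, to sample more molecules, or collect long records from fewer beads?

A rupture tells you that a link broke, but not which link. Blocked beads exposed to this kind of fusion can bind once even without the coupling ligand, so a curve built from first events could include lifetimes that don't belong to anchored ezrin releasing actin. Load might be removing adsorbed protein, or the contact might simply form rarely. Neither the explanation nor the frequency is established.

Long records let you check. Make a parallel batch with ligand-free BSA, and give it the same blocking, full fusion protein and washes. The tag alone would not reveal adsorbed active ezrin. Survey 50 to 100 beads per batch, staying about ten normal rebinding intervals after any first event, and label every lifetime by bead.

If the ligand-free batch binds repeatedly, work on washing or blocking before collecting the curve. If it binds once while coupled beads repeat, fit beads with two or more events and list the others separately. That filter isn't proven to improve lifetimes, so take the long records and present the fit with and without single-event beads.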